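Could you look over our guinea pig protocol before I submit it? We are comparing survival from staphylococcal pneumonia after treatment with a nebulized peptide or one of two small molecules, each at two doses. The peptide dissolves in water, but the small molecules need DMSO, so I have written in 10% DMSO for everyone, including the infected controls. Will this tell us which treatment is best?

Give the peptide in sterile water, and use only as much DMSO as the small molecules require. Run concurrent infected shams for both vehicles. Add peptide-in-DMSO bridging arms at both doses, or at least the high one. DMSO may alter efficacy differently at each dose, so sharing it does not guarantee fairness. That concern rests on limited mouse evidence with silver, and the bridges check it for your peptide. At each dose, subtract its survival advantage over sham in water from that in DMSO. Rank across vehicles only if the confidence intervals exclude an important difference.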